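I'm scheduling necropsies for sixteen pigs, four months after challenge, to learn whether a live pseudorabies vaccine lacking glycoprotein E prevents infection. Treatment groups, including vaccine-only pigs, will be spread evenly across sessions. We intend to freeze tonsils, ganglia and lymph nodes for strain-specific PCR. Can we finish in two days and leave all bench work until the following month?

Batch effects are covered by your even spread. But your schedule assumes that something transient will still be measurable much later, and living systems remove things. Resting yeast fed only labelled formate can lose label they took up earlier, probably through starvation. Your pigs might likewise push challenge virus below detection, inflating apparent protection, and plain freezing would kill the cells that remember it.

With nef-deleted SIV, PCR-negative macaques can retain Nef-specific T cells or Nef staining. I'd suspect something comparable here, so book bench time on both days. Isolate node cells fresh, stimulate them overnight with peptides unique to the missing glycoprotein, and stain for cytokines next morning. Fix tissue to stain for that protein, and save serum for the standard glycoprotein E antibody test. Validate against infected and vaccine-only pigs, then report trace-only animals as probable controlled infections, between the overtly infected and the fully negative.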